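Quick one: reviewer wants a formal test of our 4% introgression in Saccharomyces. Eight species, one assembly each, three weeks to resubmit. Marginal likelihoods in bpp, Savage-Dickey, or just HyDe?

Use Savage-Dickey. It gives a Bayes factor for the event you actually fitted, and you can calculate it from your existing bpp samples, provided the no-introgression model is the same model with that phi at zero.

Choose a small cutoff, such as 0.001, and divide the prior probability that phi falls below it by the fraction of posterior samples below it. With a uniform prior, the numerator is simply 0.001. A Bayes factor above 100 is strong support. If no samples fall below the cutoff, report that support exceeds your threshold rather than calling it infinite, and make sure the chain is long enough to sample that tail. Repeat with a cutoff of 0.01 and a second phi prior, and confirm that independent chains agree.

With one sequence per species, even decisive support for 4% can depend on which species and other events are in the model. Test it in a trio, about five species and all eight, fitting the larger sets with and without any major gene flow elsewhere. Report every result, and call the event unresolved if verdicts conflict.

Marginal likelihoods need around 16 runs per model and can be noisy, so I'd reserve them for a reviewer who wants non-nested models compared. HyDe or a D statistic makes a quick supplement, but neither detects flow between sister species, and a negative result at 4% could just reflect low power.

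Since Saccharomyces species are quite divergent, also do one run with GTR and a relaxed clock, because unequal rates can mimic introgression. Start it and the eight-species runs now, as they will be slowest, splitting the loci into random halves if time is tight.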